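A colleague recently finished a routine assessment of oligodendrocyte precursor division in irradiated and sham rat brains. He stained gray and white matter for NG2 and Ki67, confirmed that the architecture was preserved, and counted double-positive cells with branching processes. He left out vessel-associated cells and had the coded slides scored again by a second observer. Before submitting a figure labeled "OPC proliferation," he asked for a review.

Treating branched, nonvascular NG2+/Ki67+ cells as OPCs is customary, but it lets dividing microglia into the count. They can be NG2+ where there is no overt injury, and they usually retain extensive processes. His vessel rule deals only with pericytes, and his second observer is subject to the same misidentification.

The bias also favors the irradiated group. A week after 10 Gy, young adult rats have on the order of eight times the usual number of dividing microglia, even though total microglial density can fall. A real OPC response is therefore likely to look larger than it is.

The essential revision is a simultaneous Ki67/NG2/Iba1 stain of irradiated tissue and age-matched shams. CD68 would leave many microglia unrecognized. He should inspect each Ki67+ nucleus in a confocal stack with roughly 0.5 µm spacing, distinguishing label that encircles it from NG2+ processes passing nearby. All Iba1+ cells belong with microglia and macrophages, irrespective of NG2. Nonvascular cells with NG2 and without Iba1 can be called presumptive OPCs, and a separate NG2/Iba1/PDGFRα stain should confirm that nearly all express PDGFRα.

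The new figure should show both dividing populations per cubic millimeter, broken down by region, age and time point. To correct his fold change, he should determine the fraction c of NG2+/Ki67+ cells bearing Iba1 in each group, then multiply by (1 − c_treated)/(1 − c_sham). If c were, hypothetically, 0.10 in shams and 0.40 after irradiation, a sixfold rise would become fourfold. No dependable standard value of c exists.

Without restaining, the legend must say that these are proliferating NG2+ cells, possibly including both OPCs and microglia. In either case, he should avoid inferring population expansion or new oligodendrocytes.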